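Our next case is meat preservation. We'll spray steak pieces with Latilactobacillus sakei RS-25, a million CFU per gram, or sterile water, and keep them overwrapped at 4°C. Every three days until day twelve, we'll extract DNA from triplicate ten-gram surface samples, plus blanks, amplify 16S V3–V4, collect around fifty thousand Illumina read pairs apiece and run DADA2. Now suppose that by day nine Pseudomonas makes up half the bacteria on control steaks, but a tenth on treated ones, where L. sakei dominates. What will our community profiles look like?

We would expect the day-nine profiles to show Pseudomonas at roughly half the reads on control steaks and roughly a tenth on treated ones, where Latilactobacillus will form the largest block.

Could we be sequencing too shallowly to see the community properly? Even if filtering and merging leave only thirty thousand reads, we would expect about fifteen thousand Pseudomonas reads in a control and three thousand in a treated sample. Sampling error is then well under one percentage point, and even a taxon at 0.1% should yield about thirty reads. Chilled meat is dominated by a handful of genera by this stage, so whatever we miss will be far too rare to alter the comparison. Differences in extraction and 16S copy number may shift the exact percentages, but should not erase a fivefold contrast.

Our first expectation therefore holds. We will see Pseudomonas-rich controls, probably accompanied by other spoilage genera such as Brochothrix, and treated steaks dominated by Latilactobacillus, with the relative abundance of Pseudomonas about fivefold lower.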